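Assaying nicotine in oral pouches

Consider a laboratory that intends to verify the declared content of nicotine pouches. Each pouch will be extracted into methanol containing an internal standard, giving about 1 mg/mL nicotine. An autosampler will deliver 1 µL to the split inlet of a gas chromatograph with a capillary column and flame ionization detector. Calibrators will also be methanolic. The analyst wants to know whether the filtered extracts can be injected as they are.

Whether a diluent is suitable depends on the separation it enters. In liquid chromatography on C18, with an acidic, mainly aqueous eluent containing only 5 mM hexafluorophosphate, this very solution and volume give distorted peaks that alter from run to run. There the analyst would use 20 mM salt, dissolve the sample in mobile phase or reduce the injection to 0.5 µL.

The pouch assay, however, uses a gas chromatograph. The extract is vaporized and carried through the column by gas. There is no liquid eluent to match and no counterion providing retention, so that low-salt distortion cannot occur. Methanol is an ordinary solvent for this determination, and 1 µL is an ordinary split injection.

Quantification follows normal practice. After routine system suitability checks, plot the ratio of nicotine area to internal standard area against calibrator concentration. Read each extract from the line, then multiply by the extraction volume and any dilution factor to obtain milligrams per pouch. The filtered extracts should be injected in methanol at 1 µL, as intended.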